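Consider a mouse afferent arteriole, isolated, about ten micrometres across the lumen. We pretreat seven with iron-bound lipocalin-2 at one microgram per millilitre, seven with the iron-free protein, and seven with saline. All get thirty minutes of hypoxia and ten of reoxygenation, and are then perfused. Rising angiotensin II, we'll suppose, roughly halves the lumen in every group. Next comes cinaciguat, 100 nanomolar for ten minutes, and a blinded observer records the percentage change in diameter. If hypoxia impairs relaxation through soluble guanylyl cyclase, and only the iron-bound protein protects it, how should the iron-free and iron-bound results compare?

We begin with what makes the vessel widen. Cinaciguat activates soluble guanylyl cyclase directly, without needing nitric oxide from the endothelium, and the resulting cGMP relaxes the smooth muscle. It works even on enzyme that has lost its haem, so we take the supposed impairment to be a real loss of the pathway's capacity to relax the vessel, beyond haem oxidation alone.

Angiotensin II takes each lumen from about ten micrometres to about five. All three groups therefore start from the same place and have the same room to reopen. Each micrometre regained is roughly a twenty percent increase on the constricted diameter, so a substantial difference in relaxation should be visible to our observer.

We might wonder whether the angiotensin constriction will fade over those ten minutes and pass for a drug response. Some fading is likely, but every group receives the same doses for the same time. To overturn our comparison, fading would have to be much faster with one form of lipocalin-2 than the other, or so complete that no tone remained for the drug to relax. Nothing here suggests either. Shared fading adds to the widening in every group and leaves their order intact, and the order is what we are asking about.

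The saline vessels show us the response after unprotected injury. The iron-free protein gives no protection, so those vessels carry the same defect. With the iron-bound protein, more of the pathway still works, and the same dose of cinaciguat releases more of the constriction.

We therefore expect a clearly larger percentage increase in diameter with iron-bound lipocalin-2, while the iron-free group dilates weakly, about as much as the saline group.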